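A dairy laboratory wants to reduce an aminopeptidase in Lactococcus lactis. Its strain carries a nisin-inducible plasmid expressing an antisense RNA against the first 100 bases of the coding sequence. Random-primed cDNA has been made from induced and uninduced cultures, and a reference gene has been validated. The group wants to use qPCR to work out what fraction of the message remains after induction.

The antisense pairs with only 100 bases. Suppose a fraction c of messages is cut there, and a fraction s of their tails survives. A downstream amplicon reports (1 − c) + cs, which approaches 1 when tails persist, however thorough the cutting. An amplicon inside the targeted region also counts antisense and plasmid.

Therefore, straddle the boundary, with primers near +20 and +180. Severed messages cannot amplify, and the construct lacks the reverse site, so 2^(−ΔΔCt) estimates 1 − c.

Evidence for surviving tails is thin and mixed, so check by running a downstream amplicon alongside.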